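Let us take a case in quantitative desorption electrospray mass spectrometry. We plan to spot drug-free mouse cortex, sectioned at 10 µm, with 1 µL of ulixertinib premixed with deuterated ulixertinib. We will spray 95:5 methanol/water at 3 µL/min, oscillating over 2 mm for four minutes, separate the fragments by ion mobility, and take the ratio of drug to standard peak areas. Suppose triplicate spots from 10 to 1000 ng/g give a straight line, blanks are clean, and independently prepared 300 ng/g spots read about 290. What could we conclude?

We first consider what the ratio measures. The drug and its deuterated standard are mixed before spotting, so they dry into the same patch of tissue together. They have practically the same solubility and ionisation behaviour, and changes in spray efficiency or suppression by tissue lipids affect both alike.

Four minutes of spraying delivers 12 µL of solvent over a short track, so we might wonder whether the spot becomes depleted and the ratio drifts. Both signals may well fall. For the ratio to change, however, the spray would have to remove or alter one form faster than the other. Deuterium substitution makes a negligible difference to extraction, and premixing leaves neither compound buried beneath the other. We also acquire every spot for the same time, so any small residual difference is built into the calibration. Depletion costs us signal without appreciably biasing the ratio.

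The results fit this reasoning. The straight line shows that the ratio tracks the amount added over a hundredfold range, and the clean blanks show that cortex contributes no detectable interfering signal. The independent spots read 290 against 300 ng/g, about 3% low and comfortably within the usual 15% tolerance.

We can conclude that the method gives a linear calibration for ulixertinib spotted on mouse cortex from 10 to 1000 ng/g, with good accuracy at the 300 ng/g level we checked.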